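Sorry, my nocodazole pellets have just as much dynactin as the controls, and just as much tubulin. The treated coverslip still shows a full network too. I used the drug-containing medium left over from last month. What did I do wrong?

Most likely the old medium no longer delivered enough nocodazole, which can precipitate during aqueous storage. The intact network shows that the treatment failed, so these pellets say nothing about dynactin binding yet.

Dissolve fresh powder at 10 mM in DMSO and freeze single-use aliquots at -20 °C. Dilute to 10 µM in warm medium just before use, mix immediately, and treat for 60 minutes at 37 °C, with 0.1% DMSO as the control.

Before repeating the prep, stain coverslips for tubulin after vehicle, old medium and fresh drug.

- If only fresh drug clears the network, discard the old medium and carry on. A few surviving curly microtubules are normal.
- If neither works, check the dilution (10 µM is about 3 µg/mL), then try 30 minutes on ice with drug followed by 30 minutes at 37 °C, or a new lot.
- If directly fixed cells lose their network but washed cells have one, microtubules are regrowing, which takes only minutes. Keep nocodazole in the treated samples' washes and lysis buffer.

For the repeat, keep the stabilising buffer and spin warm to preserve control microtubules, and blot equal cell equivalents of pellet and supernatant. Interpret dynactin only once tubulin has clearly shifted. Some may still pellet because it also binds nuclei and other cargo. If your pellets include nuclei, it may even rise, as nocodazole can send dynein and dynactin to the nuclear envelope.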